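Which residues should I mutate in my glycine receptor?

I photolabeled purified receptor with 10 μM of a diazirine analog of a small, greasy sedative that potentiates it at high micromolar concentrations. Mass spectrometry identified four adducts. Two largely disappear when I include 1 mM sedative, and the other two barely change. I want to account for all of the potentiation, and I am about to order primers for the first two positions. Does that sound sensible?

Best answer: Keep all four in play. Protection raises a site's priority, but a real site can stay labeled despite a 100-fold excess of parent drug. The probe may bind more tightly, or both molecules may fit in the pocket. Your other two sites are therefore unresolved.

Before ordering, label at 3, 10, 30 and 100 μM probe. For each peptide, plot labeled peak area divided by labeled plus unlabeled area. An early plateau favors a real site, whereas a straight line suggests weak or nonspecific binding. Then repeat the competition in replicate at the lowest probe concentration you can measure.

Start with protected sites that label at low concentration. Follow with reproducible, unprotected sites that saturate early, provided a structure, simulation or functional result supports a pocket. Dock both compounds in the potentiated conformation and mutate the pocket lining, which may be one or two helical turns from the adduct. Record both baseline glycine responses and potentiation.

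The evidence for missed sites comes from just one protein, so check whether your ranking retains any site already established in yours.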